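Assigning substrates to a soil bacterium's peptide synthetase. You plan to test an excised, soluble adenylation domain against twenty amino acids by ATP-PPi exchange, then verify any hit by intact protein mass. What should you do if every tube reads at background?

Most people would remake the protein or widen the panel. However, a functional domain can be silent in exchange, as happens in a fungal synthetase, so first try hydroxylamine trapping, which needs only forward adenylation.

Incubate 300 µL containing 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl2, 150 mM hydroxylamine and 75 mM Tris, pH 8.0, for 16 h at 30 °C. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuge, and read at 540 nm against blanks. Excess substrate can build chains that hide single loading, so verify hits by MS with both two equivalents and excess.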